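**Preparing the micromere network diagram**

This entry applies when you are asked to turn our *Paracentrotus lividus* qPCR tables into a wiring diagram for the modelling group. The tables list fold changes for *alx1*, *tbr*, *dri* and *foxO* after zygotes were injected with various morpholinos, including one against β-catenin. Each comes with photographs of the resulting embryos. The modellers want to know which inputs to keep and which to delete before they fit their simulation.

1. Look up when translation was blocked. Around 20 minutes of β-catenin synthesis after fertilization gives near-control skeletogenic transcript levels, because morpholinos spare existing protein.
2. Never delete a β-catenin input because zygote injection left expression unchanged. These genes depend on it, though not necessarily directly.
3. Disregard animalization as proof of complete removal, since early and late blocks both cause it.
4. Assign inputs from eggs injected before fertilization, which prevents the initial burst.
5. Include later-injected and untreated siblings, because the timing rests on sparse photorelease evidence.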